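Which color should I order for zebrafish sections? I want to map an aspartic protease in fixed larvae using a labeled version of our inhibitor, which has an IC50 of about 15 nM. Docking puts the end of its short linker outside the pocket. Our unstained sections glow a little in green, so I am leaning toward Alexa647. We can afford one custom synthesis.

Order Alexa488, because binding comes before background. Even on an exposed linker, a dye acts as part of a small ligand, and a cyanine such as Alexa647 can leave it a hundredfold weaker than a sulfonated rhodamine would. Such a probe may stain live overexpressing cells but show nothing in fixed tissue. This preference comes from limited BACE1 experience and may not hold for your enzyme, so assay the conjugate beside its parent. Then stain your actual sections, checking that preincubation with about 2 µM unlabeled inhibitor removes the signal.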